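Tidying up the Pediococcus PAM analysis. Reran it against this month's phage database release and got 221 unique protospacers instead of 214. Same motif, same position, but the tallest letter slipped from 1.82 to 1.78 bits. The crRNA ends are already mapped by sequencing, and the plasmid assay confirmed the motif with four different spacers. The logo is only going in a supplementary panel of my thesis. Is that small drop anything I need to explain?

No, that needs no explanation. A shift of 0.04 bits is what you would get from just one or two of the seven extra protospacers carrying a different base at that position. Information content is sensitive to rare exceptions when a position is close to the two-bit maximum, and this change is well within sampling noise for about 220 sequences.

The motif and its position are unchanged, your mapped crRNA ends establish the orientation, and the plasmid assay confirms function with four spacers. Your conclusion is as secure as it was before.

Use the newer logo, give the number of unique protospacers (221) in the legend, and record the database release and search settings in the methods. Search the thesis for any leftover mention of 214, save the flank sequences with the figure, and call this version final.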